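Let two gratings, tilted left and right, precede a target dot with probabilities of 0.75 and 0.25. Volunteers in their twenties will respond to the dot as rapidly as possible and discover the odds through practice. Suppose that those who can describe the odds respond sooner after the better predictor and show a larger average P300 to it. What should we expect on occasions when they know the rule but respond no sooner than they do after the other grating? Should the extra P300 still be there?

Compare the gratings at equal response times within each person, and be prepared for the enhancement to shrink, perhaps below detection. Labs differ on this outcome, so estimate it from your own data. A simple model shows how.

Write one person's amplitude on a trial as

A = a + kC − bT + e,

where a is their baseline, C is 1 for the better predictor and 0 otherwise, T is response time, and e is noise. The slope b describes an association with speed, probably arising from use of the cue. Averaging and subtracting gives

D = k + b(mean T for low probability − mean T for high probability).

A positive D can therefore occur even when k, the cue difference at equal speed, is zero. The procedure follows from separating these terms.

1. Establish knowledge independently. Keep late trials from volunteers who state the relation, excluding mere correct guesses. Define A as parieto-occipital amplitude 300–600 ms after the grating, and hold the statistical test constant, since a stricter one could conceal k.

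2. Remove the second term. Pair each person's high- and low-probability trials with T differing by less than 5 ms, and repeat at 10 and 15 ms. The amplitude difference estimates k.

3. Remove the first term. Within each person, subtract the slowest third of high-probability trials from the fastest third. Since C is constant, a positive difference indicates positive b.

4. Account for noise. Trial noise in an average scales as 1/√n, so keeping a quarter of the trials roughly doubles it. Draw equally small unmatched subsets from the same people, which still estimate D, and compare matched and unmatched effects using confidence intervals. If D is no longer detectable, failing to detect k is uninformative.

At group level, if D persists in those subsets, k is clearly smaller and b is positive, report a P300 tied to performance and let the verbal reports establish knowledge. If k remains reliable, report cue information beyond speed.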